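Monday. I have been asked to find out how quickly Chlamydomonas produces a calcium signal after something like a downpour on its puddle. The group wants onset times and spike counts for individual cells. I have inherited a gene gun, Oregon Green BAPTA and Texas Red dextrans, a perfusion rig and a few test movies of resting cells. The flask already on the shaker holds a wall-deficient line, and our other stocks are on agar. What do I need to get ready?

First I must start a walled wild type from agar. The shaker culture is tempting, but losing the wall does not make cells generally more osmosensitive. Such lines can fire readily in salt yet give nothing on dilution, leaving me no onsets to time. That rests on few cells and the cause is unknown, so I can check by running our line beside the walled one.

My downpour has to be severe, because halving the buffer is unlikely to trigger anything. After loading and two hours of recovery, I'll choose motile cells and perfuse them, once attached, with buffer containing about 300 µM free Ca²⁺. Then I'll change abruptly to deionized water plus 50 µM CaCl₂, filming at 3-5 frames per second.

These dyes give peaks of roughly 6%, so a 10% cutoff would discard most. I'll lightly smooth each green/red ratio, divide by an asymmetric least squares baseline, and accept values above 1.03 lasting two frames or longer. Unstimulated traces will show me how often noise passes. Responders should start about a quarter of a minute in and spike around four times in the first minute.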